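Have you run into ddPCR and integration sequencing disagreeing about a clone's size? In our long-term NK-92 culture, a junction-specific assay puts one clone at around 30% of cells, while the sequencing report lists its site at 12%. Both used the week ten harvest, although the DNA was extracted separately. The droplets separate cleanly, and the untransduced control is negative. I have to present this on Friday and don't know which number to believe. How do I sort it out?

Both numbers could be right, because they probably have different denominators. Your ddPCR estimates the share of cells carrying the junction, while sequencing usually reports its share of all integrations. At an average of 2.5 vector copies per cell, a site present in 30% of cells makes up exactly 12% of integrations.

I'd check these in order.

1. Ask what the 12% is a percentage of, then multiply it by the culture's mean vector copies per cell at week ten. If that gives about 30%, you are done. Other sites tracking at a similar share may be further insertions in the same clone.
2. Check the ddPCR arithmetic. The cell fraction is junction copies divided by reference copies, multiplied by reference copies per cell, assuming one junction per cell. NK-92 is aneuploid, so the usual factor of two may be wrong. A second reference on another chromosome will help expose that.
3. Ask how the sequencing was counted. Distinct shear points saturate for large clones and can understate them even after a sonicLength correction, so request raw read counts and any UMI counts. A much higher share by those measures is a hint of this, though reads can carry PCR bias.
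4. Have the discarded reads searched for this junction. Repetitive flanks or split site calls can lose reads, and an awkward restriction fragment or GC-rich flank can amplify poorly. A whole-read identity cutoff, such as 95% in BLAT, can also reject much of one site if your line differs from the reference there. If one was used, ask for a BWA-MEM rerun filtered on mapping quality and an intact junction, and see whether the share rises.

The most useful experiment before Friday is one ddPCR plate with the junction, total vector and reference assays on both DNA extracts. Junction divided by total vector is directly comparable with the sequencing figure, and running both extracts tests for a sample difference or swap. If that ratio is near 12%, the methods agree. If it stays well above, suspect under-recovery in the sequencing.

Should time run out, lead with the ddPCR, as it is the more direct measure of one clone. You could say that the clone is about 30% of cells, assuming a two-copy reference, and that its site accounts for 12% of recovered integrations.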